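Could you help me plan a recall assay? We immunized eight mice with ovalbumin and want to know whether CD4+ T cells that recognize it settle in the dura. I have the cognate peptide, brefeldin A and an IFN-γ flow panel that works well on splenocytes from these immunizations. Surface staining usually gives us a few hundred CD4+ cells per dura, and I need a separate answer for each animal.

Give the peptide to each dura while it is still whole, and digest only afterwards. Making a suspension first, as you do for spleen, is reported to leave substantially fewer dural cells alive after stimulation, and you have few to spare.

Perfuse the mice to remove circulating cells, then peel the duras in ice-cold PBS. Incubate each for 4 hours at 37°C in 5% CO₂ in RPMI containing 10% serum, 10 mM HEPES, about 1 µg/mL peptide and brefeldin A. Next, digest for 30 minutes at 37°C with 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Keeping brefeldin A in the digest is sensible, though untested. Dissociate, filter, wash and stain for viability and surface markers, then fix, permeabilize and stain for IFN-γ.

Include duras given no peptide and duras from mice never primed with ovalbumin. The survival benefit is one laboratory's unquantified observation, so try both orders on spare matched duras, checking viability, live CD4+ counts and signal above background. Your splenocytes can stay on their current protocol.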